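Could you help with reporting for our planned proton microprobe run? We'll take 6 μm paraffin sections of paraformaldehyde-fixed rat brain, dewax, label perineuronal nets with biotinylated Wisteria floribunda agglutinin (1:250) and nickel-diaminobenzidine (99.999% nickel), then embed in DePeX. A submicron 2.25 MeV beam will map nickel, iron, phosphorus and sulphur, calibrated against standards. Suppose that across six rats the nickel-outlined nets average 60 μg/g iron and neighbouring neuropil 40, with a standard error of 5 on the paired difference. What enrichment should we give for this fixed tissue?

The nickel sits exactly where you're measuring iron, so could the stain supply the excess? At 99.999% purity, even a deposit of 1% nickel by mass brings at most about 0.1 μg/g iron, against your difference of 20. Nickel Kα (7.48 keV) is well resolved from iron Kα (6.40 keV), and secondary fluorescence is slight in a section this thin. Both regions also pass through the same solutions, and your claim concerns the iron retained after processing.

Report a 1.5-fold enrichment, or 50% above neighbouring neuropil, in fixed, processed tissue. Give the means of 60 and 40 μg/g and the paired difference of 20 μg/g (95% confidence interval about 7–33, six rats).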